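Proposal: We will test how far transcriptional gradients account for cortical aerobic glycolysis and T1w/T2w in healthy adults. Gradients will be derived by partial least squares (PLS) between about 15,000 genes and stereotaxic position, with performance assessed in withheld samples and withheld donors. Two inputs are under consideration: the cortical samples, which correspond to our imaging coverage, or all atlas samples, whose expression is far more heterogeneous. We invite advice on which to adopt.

Review: With so many genes, overfitting is the natural objection, but the withheld samples and donors provide a suitable check.

The choice turns on whether heterogeneity outside the area of interest is interference or information. For a method guided by position, differences that are ordered in space are probably informative, since they can mark out an axis that is only weakly expressed locally. Here the noncortical structures contribute those differences, while the cortex is comparatively even. The first option therefore risks understating how much of both imaging maps expression can explain.

I recommend the second. Although the other structures seem likely to swamp the fit, including them can give better predictors of these purely cortical targets. The applicants should correct donor effects across structures jointly, fit against standardized (|x|, y, z), and postpone the cortical restriction until scores are projected onto the surface. Each map should then be regressed on the components together, using identical parcels and spin tests. Since the supporting evidence is confined to one atlas, they should retain cortex-only PLS as a control and bootstrap the difference in R².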